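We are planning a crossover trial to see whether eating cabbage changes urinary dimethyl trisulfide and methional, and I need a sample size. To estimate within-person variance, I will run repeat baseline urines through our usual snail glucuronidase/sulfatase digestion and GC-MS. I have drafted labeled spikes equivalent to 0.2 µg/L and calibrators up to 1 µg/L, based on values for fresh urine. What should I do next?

Reset the assay range before estimating variance, because extrapolated concentrations could distort your sample size. Digestion raises both odorants tenfold or more, despite their having no apparent site for conjugation. Start with post-incubation spikes near 3 µg/L, or 30 ng per 10 mL of urine, and calibrators spanning 0.6–15 µg/L. The expected rise is sparsely documented and may depend on diet, so check digests from both diets and rerun outlying samples with better-matched spikes. Then use the standard deviation of within-person differences in log creatinine-normalized concentrations for your paired power calculation.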